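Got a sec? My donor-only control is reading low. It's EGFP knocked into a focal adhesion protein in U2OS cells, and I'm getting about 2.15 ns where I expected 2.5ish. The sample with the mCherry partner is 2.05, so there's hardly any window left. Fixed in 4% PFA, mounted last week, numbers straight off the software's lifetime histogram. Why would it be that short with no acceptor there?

Fixation and mounting are the likeliest reasons. The 2.5 ns figure applies to EGFP in watery surroundings, and its lifetime falls as refractive index rises. A glycerol-based or hard-setting mountant, together with PFA, can readily bring it to 2.15 ns.

The other good candidate is background. A knock-in is dim, and a whole-image histogram includes pixels dominated by autofluorescence or too faint to fit well. Check this first using your existing files: mask the adhesions, pool their photons per cell and refit. If the lifetime rises, analyse that way throughout, including the mCherry sample. Pooling alone can lengthen fitted lifetimes at low counts, though not with every fitting method, so check against pixel fits within the same mask before blaming background. Untagged U2OS cells will show how much background you have.

Then compare donor-only cells live, freshly fixed in PBS, and mounted, to see which step costs you. If even live cells read low, check the IRF and calibration using fluorescein at high pH, which should give about 4.0 ns.

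For the next run, I'd image live, or fix for 10 to 15 minutes, quench with 100 mM glycine and image in PBS that day, preparing both samples together.

Your 100 ps difference may still be real, since the mountant affects both samples. It corresponds to about 5% apparent FRET, and masking may enlarge it. Try bleaching the mCherry in one region, where the donor should recover towards 2.15 ns if it's FRET.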